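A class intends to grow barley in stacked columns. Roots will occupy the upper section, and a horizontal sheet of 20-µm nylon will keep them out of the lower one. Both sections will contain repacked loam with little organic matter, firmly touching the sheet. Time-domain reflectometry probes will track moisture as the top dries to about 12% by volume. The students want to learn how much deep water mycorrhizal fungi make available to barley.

A hasty report would count all the extra drying beneath colonized plants as water that barley could not otherwise obtain.

**Question 1. Why does that overstate what the columns show?**

The sheet itself impedes flow in drying loam, despite soil touching both faces. Control sections can therefore stay wetter than undivided soil would, and the fungi may merely restore the missing flow. Quartz sand at 11–12% water passes water freely through such mesh, but that result doesn't carry over to loam.

**Question 2. How should the class obtain fair baselines?**

First, pack replicate fungus-free cores with and without mesh at mid-height, placing tensiometers 1.25 cm above and below it, or at the same heights where it is absent.

Second, dry them at similar evaporation rates over the columns' moisture range. A wider potential difference with mesh identifies a barrier. The instruments stop working at roughly −80 to −150 kPa, beyond which values are extrapolated.

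Third, at each treatment's root-zone moisture, convert the lower tensiometer's readings through the retention curve. This predicts lower-section water content with and without mesh. Controls that match the mesh prediction show that the calibration works.

Fourth, look for soil structure benefits that the mesh could be hiding. Take intact colonized and control cores, remove the mesh, resaturate them, and measure retention and conductivity by evaporation for 12–15 days. Compare them at equal water content and at equal potential, since a gain on the first basis can vanish on the second. Hyphae may decay meanwhile and obscure their effect.

**Question 3. What if colonized sections match the no-mesh prediction?**

That fits restored flow without demonstrating it, and a further benefit remains possible. Larger mycorrhizal plants use more water, and the predictions come from separate equipment. Unless calibration shows that mesh makes no difference, the class should report depletion against both baselines or state that it applies only to these columns.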